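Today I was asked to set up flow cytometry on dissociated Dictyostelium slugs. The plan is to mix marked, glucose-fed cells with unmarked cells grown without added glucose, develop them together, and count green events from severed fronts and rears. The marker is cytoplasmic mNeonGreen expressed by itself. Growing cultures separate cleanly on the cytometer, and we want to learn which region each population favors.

I should switch the marker to Achilles before mixing anything. Unfused mNeonGreen has an exposed C-terminus and can lose most of its brightness by the slug stage, so my gate would count marked cells as unmarked. In a fusion I could put mNeonGreen ahead of its partner, but this label has none. Achilles suits our 488 nm laser and GFP detector. Since the loss isn't seen in every lab, I'll run each marked line unmixed, before and after development, to see whether it stays above the gate.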